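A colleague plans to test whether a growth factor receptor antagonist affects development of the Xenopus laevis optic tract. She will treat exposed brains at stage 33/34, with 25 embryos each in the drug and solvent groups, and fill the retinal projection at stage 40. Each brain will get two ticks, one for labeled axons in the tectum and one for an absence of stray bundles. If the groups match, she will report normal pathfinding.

The timing and controls are sound, but a defective brain could earn both ticks. Disrupted signaling can stop many axons at the mid-diencephalic turn while the remainder follow the correct route to the tectum. The tract, ordinarily about equally wide at and past the turn, then loses roughly half its width. Adding angle or length might not help if those describe only the successful axons.

She should add a width ratio. After fixing landmarks, edge criteria and a measurement endpoint on pilot controls, she should take two widths from each blinded lateral image. W1 runs perpendicular to the tract at the turn, and W2 is the greatest width beyond it. W2 is zero if nothing passes, and tracts that never reach the turn are tallied separately.

Above all, she must compare W2/W1 with controls using every well-filled brain, including those with both ticks. She should also inspect the raw widths and bundling, because spreading can mimic or mask narrowing. I recommend proceeding with this measurement added before any tract is called normal.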